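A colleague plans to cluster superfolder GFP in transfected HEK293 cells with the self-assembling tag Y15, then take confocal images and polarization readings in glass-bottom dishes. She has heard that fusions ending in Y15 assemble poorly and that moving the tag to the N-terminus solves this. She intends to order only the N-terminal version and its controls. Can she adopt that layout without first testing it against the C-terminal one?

Yes, she can. The position effect is established for this very protein in these cells. Superfolder GFP that ends in Y15 clusters weakly, whereas an N-terminal tag assembles well. A comparison of the two would be needed only if her protein had to end on the tag.

Her construct should run start, Y15, short glycine linker, superfolder GFP, HA, stop. Should she later need a free N-terminus, protein, linker, Y15, HA works about equally well. She should keep all fifteen residues, since thirteen give puncta mainly at high expression and shorter tags stay diffuse. Her controls should be untagged GFP and a fusion whose tag has a central proline substitution to break the β-strand.

She also needs a dish of untransfected cells, whose signal she subtracts from each polarization channel. Anisotropy is then r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are the corrected parallel and perpendicular intensities and G corrects detector bias. Energy transfer between clustered fluorophores should bring r down to roughly half the untagged value.

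The images must be read together with those values, because counting puncta misses clusters too small to resolve. An evenly lit cell with lowered r contains such clusters. An evenly lit cell with unchanged r suggests failed assembly, and calls for a check of tag position, expression and protein integrity. Visibility depends on the cargo's own oligomerization, and superfolder GFP's weak dimerization may help it form puncta. To see granules with a strictly monomeric cargo, she would co-express a tagged tetramer as a scaffold.

Finally, she should confirm assembly by pelleting lysates or co-precipitating two differently labeled fusions, bearing in mind that small clusters can remain in the supernatant.

The plan is sound, and she should order the N-terminal construct and its controls now.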